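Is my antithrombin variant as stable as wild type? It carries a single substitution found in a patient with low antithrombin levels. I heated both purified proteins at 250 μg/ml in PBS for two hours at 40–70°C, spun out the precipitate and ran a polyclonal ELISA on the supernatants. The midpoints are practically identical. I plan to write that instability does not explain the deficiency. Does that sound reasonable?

Not yet, because PBS alone can give a false negative. Antithrombin is made in crowded cells, where aggregation is favoured. Repeat your heating with both proteins, each in PBS and in PBS containing 30% (w/v) Ficoll 70. Dilute cooled samples to the same low Ficoll level before spinning, and normalise each to its matching 4°C control. Subtract the wild-type midpoint from the variant's in each medium. If that gap is convincingly more negative in Ficoll, buffer was hiding a defect. Nobody knows how common this is, so check yours.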